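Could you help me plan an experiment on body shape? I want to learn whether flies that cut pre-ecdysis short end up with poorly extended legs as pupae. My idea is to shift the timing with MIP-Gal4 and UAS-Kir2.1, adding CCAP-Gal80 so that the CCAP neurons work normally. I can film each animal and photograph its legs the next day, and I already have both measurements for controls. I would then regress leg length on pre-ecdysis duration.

Subtracting CCAP cells with CCAP-Gal80 is the customary design, but it leaves some MIP-Gal4 activity in the ecdysis-starting neurons of abdominal neuromeres 1–4. Short legs could then reflect impaired CCAP neurons, and your timing shift might be blunted. Completing ecdysis would not exclude either possibility.

Rebuild the cross with Burs-Gal80 or the narrower Pburs-Gal80. Those neurons also make both bursicon subunits, and these lines shut down your driver in them more completely.

That advantage is known from qualitative reporter staining in larvae, so check it at pupal ecdysis. Drive mCD8-GFP in each combination and co-stain for CCAP, looking in every relevant segment for GFP-free spared cells and green targets. Expect the CCAP/MIP cells in neuromeres 8–9 to stay green. If you need them protected, add CCAP-Gal80 as well and validate that untested combination.

Next, collect timing and leg length for each Gal80, no Gal80, and both parental controls. Fit your regression with genotype included. Treat the slope as an association, since the silenced neurons might affect legs by another route.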